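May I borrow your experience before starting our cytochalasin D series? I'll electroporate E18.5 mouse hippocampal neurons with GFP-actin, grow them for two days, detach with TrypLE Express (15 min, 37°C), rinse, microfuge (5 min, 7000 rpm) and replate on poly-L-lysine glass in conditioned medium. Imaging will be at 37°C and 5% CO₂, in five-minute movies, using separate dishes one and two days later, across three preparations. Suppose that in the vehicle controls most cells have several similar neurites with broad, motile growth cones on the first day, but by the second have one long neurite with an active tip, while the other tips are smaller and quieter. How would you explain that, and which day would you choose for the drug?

That looks like normal polarization, and I would add the drug on the first day after replating. The cells initially regrow several equivalent neurites. One then becomes the presumptive axon and keeps advancing, while the others, the future dendrites, slow down and their growth cones shrink.

Could the protease and that fairly hard spin have left abnormal growth cones? They will strip off processes and may cost you some cells, but actin turns over in minutes, and a day allows substantial replacement of surface proteins. Lasting injury should give poor spreading, beading or stalled growth throughout the cell. Your cells instead build broad, motile growth cones and then sustain one long neurite, just as freshly plated neurons do. Drug and vehicle dishes also share the handling, so I would keep the replating.

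Day one gives you several large, comparable growth cones per cell, where loss of protrusion after cytochalasin D should be easy to see in five minutes. By day two, you would be mixing axonal tips with minor tips that have little movement left to lose.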